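In cultured Drosophila prothoracic glands with the iron-regulating gene AGBE knocked down, hemolymph (insect blood) from iron-fed larvae making GFP-tagged ferritin relieves signs of iron starvation yet leaves no detectable GFP. Scoring only GFP, by imaging or western blot, misses this activity.

Ferritin probably delivers iron unseen, although another hemolymph component could be responsible. Ferritin may carry too little label per iron atom, or the tag may block uptake while the donors' untagged ferritin gets in. Injected iron-loaded horse ferritin partly rescues larvae whose glands lack the vesicle-trafficking protein Evi5, while iron-free ferritin does not. This supports uptake indirectly.

Test for rescue alongside GFP. Use gland-specific AGBE knockdown, which leaves glands functionally iron-starved and full of red-fluorescent heme precursors. Evi5-deficient glands also glow red, but hemolymph does not rescue them.

1. Rear ferritin-GFP donors (Fer1HCH-G188/+) on 1 mM ferric ammonium citrate or 120 µM BPS, an iron chelator.
2. Culture recipient brain-ring gland complexes, which contain the prothoracic gland, at 25 °C for 24–48 hours. Use 100 µl hemolymph per 1 ml Schneider's medium with 10% fetal bovine serum.
3. Include medium alone and, as a positive control, fat bodies secreting the iron carrier transferrin-1 tagged with GFP.
4. Image green and red fluorescence. Hemolymph from iron-fed donors substantially reduces red, while that from iron-depleted donors does not.

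If ferritin-GFP appears inside cells, use imaging for uptake and measure iron separately, since Evi5-deficient glands accumulate transferrin-GFP while remaining iron-starved. If neither color changes but fat bodies rescue, check hemolymph dose and iron loading. If fat bodies also fail, repair the assay.

If red fades without green, identify the active component. Include 1 mM ferric ammonium citrate alone, which does not rescue in culture. Also test hemolymph from iron-fed transferrin-1 knockdown donors, confirming that their fat bodies no longer rescue. Their hemolymph rescues nearly as well as normal hemolymph.

To confirm ferritin, check whether removing it from that hemolymph stops the rescue. Comparing purified iron-loaded and iron-free ferritin in culture tests whether ferritin alone is enough. Also measure gland iron or include a hormone control, because feeding the iron-free hormone 20-hydroxyecdysone reduces red fluorescence in Evi5-deficient glands.

GFP remains useful for imaging transferrin uptake in normal ring glands and brain, locating ferritin in cells that make it, and detecting secreted ferritin on hemolymph blots. Whether tagged ferritin misses delivery in other tissues, stages or species isn't established. There, check for rescue or iron gain before rejecting ferritin as an iron source.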